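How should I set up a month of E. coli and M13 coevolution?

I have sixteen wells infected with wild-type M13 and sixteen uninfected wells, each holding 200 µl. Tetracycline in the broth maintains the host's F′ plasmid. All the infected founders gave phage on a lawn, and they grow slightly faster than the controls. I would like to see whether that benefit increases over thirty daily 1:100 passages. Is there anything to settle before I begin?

Most people would simply dilute each well into new broth and watch the growth curves. That can leave most of the infected wells without detectable phage within a few weeks, despite the early benefit. Tetracycline keeps the receptor plasmid, but it does not select for M13.

The likely trouble is that long-infected cells carry fewer phage genomes, release fewer particles and sometimes produce uninfected daughters. Host resistance may contribute too. A small daily supply of susceptible cells can preserve the phage, probably by keeping new infections going.

1. For every passage, grow an overnight culture of the uninfected ancestor in your usual broth. Always start from frozen stock so that this supply does not evolve.
2. Dilute it 1:100.
3. Put 196 µl of broth, 2 µl of yesterday's whole culture and 2 µl of diluted ancestor in each new well.
4. Check the added fraction, f = A/(A + E), where A is the number of ancestral cells and E is the number transferred, each found as volume times density. Similar overnight densities give about 1%. Otherwise, change the dilution.
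5. Supplement the sixteen controls identically, since the addition introduces ancestral genes.
6. Every five passages, including the last, filter a sample from every well and spot 2 µl on a 0.7% agar overlay containing susceptible ancestor. Include the controls to catch cross-contamination.
7. Run PCR for phage genes on cultures with negative spots, because defective or integrated genomes may remain.

Do not substitute growth curves for the spots, as a population can stay fast after losing its phage. A positive spot establishes production, though not how many cells are infected.

I would stay near 1%, because a large addition such as 50% would replace half your evolving hosts daily. Nobody has established the minimum or the optimum. Finally, test the evolved phage on the ancestor, which it may harm even if its own hosts do well.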